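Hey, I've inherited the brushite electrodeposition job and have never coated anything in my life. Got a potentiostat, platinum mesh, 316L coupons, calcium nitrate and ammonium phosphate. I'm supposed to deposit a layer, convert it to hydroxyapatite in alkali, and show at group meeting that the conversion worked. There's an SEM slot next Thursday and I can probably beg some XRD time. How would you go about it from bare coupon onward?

Deposit at constant current, convert in warm sodium hydroxide, and use XRD before and after as your proof. Ask for that time now, since SEM alone can't identify the phase.

1. Grind six coupons to 600 grit, sonicate in ethanol and then water, and mask to a known area.
2. Prepare 0.042 M calcium nitrate with 0.025 M ammonium dihydrogen phosphate at about pH 4.2. If yours is the diammonium salt, acidify it with nitric acid before mixing.
3. Connect the coupon as working electrode and the mesh as counter, 2 cm apart. Without a reference electrode, clip that lead to the mesh.
4. Start at −1 mA/cm² for 30 to 60 minutes at room temperature. Rinse gently and air dry. Expect an even white layer. Lower the current if bubbles lift it, and check polarity and pH if nothing forms.
5. Keep two coupons unconverted. Soak the rest in 1 M NaOH at 80 °C for two hours in polypropylene, wearing goggles and gloves, then rinse thoroughly.
6. Scan 10 to 40 degrees two-theta with copper radiation. Brushite peaks at 11.6 and 20.9 should vanish, replaced by broad apatite peaks near 26 and 32. If brushite remains, soak longer.

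Take both kinds on Thursday, carbon coated. The plates often keep their shape, but EDS Ca/P should rise from about 1.0 toward 1.5 to 1.67.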